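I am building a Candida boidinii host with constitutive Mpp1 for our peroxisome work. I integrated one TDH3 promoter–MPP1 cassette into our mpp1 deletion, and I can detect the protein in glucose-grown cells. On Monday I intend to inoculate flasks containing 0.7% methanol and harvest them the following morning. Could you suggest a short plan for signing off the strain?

Postpone that harvest, because this strain is unlikely to grow on methanol. Native MPP1 is strongly induced there, whereas your glucose-made protein will decline. Even three TDH3-driven copies may give only slow growth.

1. Make verified two- and three-copy strains, and complement the deletion with native-promoter MPP1 as your benchmark.
2. In every strain, quantify MPP1, alcohol oxidase, DAS, and FLD1 RNA at zero, one, two, three, and four hours after the shift. Use ACT1 for normalization and the glucose-grown benchmark as calibrator. Distrust a lead at one hour.
3. Repeat after two to three hours in 0, 0.01, 0.1, and 1% methanol. Native alcohol oxidase and DAS peak near 0.1%, and recovered growth does not guarantee this pattern.
4. Track growth and formaldehyde over several days. Incubate equal volumes of supernatant and Nash reagent at 30°C for 30 minutes, then read at 410 nm against 0.04–0.2 mM standards. Neither growth nor formaldehyde suggests little methanol oxidation.
5. Accept the lowest dosage matching benchmark growth and clearance. If none does, or you need concentration responsiveness, use the native promoter.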